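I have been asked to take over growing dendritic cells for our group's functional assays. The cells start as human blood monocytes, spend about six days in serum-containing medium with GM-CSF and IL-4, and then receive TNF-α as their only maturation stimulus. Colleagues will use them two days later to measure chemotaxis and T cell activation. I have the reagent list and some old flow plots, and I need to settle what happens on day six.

Pipetting TNF-α into the existing wells would be easiest, but the IL-4 there opposes maturation. I would get less CCR7, weaker chemotaxis and poorer T cell stimulation. Even 1 ng/mL lowers CCR7, so changing half the medium probably won't do.

I'll collect everything, floating cells included, spin, and wash three times in plenty of cytokine-free RPMI. The cells then get 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4. Since the evidence comes from one laboratory, I'll initially keep some of each donor's cells in IL-4 for comparison.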